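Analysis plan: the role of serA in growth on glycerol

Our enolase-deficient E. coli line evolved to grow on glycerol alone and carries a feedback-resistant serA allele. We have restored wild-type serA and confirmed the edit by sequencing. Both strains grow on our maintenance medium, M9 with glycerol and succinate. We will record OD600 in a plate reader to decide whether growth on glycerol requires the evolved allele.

We will preculture eight colonies per strain separately on xylose plus succinate. Our maintenance medium is unsuitable because its glycerol can enrich new serA mutants, which survive washing and make the allele look dispensable. Xylose feeds the same side of the block by another route. Washed cultures will be followed individually on glycerol for at least five days, alongside supplemented viability controls. Parental growth with viable but flat revertants will support necessity. Because support for xylose comes from one background, we will sequence all of serA from any revertant culture that grows.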